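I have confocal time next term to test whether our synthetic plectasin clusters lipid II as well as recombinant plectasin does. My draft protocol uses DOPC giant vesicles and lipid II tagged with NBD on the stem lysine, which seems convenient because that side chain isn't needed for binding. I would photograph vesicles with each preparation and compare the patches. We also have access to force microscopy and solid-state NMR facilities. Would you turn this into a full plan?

The most important revision is to move the dye. Plectasin produces no visible clusters with lysine-labelled NBD lipid II, so two perfectly good preparations would both appear to fail. With the dye on the tail, its clusters are visible.

You're right about the side chain, which even stays mobile in the complex. But the backbone of the first three stem residues is held rigid, and that includes the lysine. This hints at a contact that the dye could upset. It is also conceivable that assemblies form and dim the dye, though that hasn't been tested. You can proceed without knowing the reason.

1. Order lipid II with NBD at the far end of the isoprenyl tail now, as it has to be specially synthesised.
2. Grow a single batch of DOPC giant vesicles containing 0.4 mol% of it.
3. Split the batch three ways. Leave one part untreated, give one 1 µM synthetic plectasin, and give the last 1 µM recombinant plectasin.
4. Image all three after equal incubation and with identical settings, scoring patches against the untreated sample.
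5. Check that the peptide itself assembles when no dye is present, since the tagged lipid may not be a perfect stand-in for the native one. Use atomic force microscopy on membranes with 1% unlabelled lipid II, and test each preparation on membranes without lipid II as well.

Signal-enhanced solid-state NMR is an alternative for the last step. It uses 0.5 mol% lipid II and detects contacts in an equimolar mix of nitrogen-15-labelled and carbon-13-labelled plectasin, again with a control lacking lipid II. However, it would mean making new isotope-labelled batches. To compare the preparations you already have, pair the tail probe with force microscopy.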